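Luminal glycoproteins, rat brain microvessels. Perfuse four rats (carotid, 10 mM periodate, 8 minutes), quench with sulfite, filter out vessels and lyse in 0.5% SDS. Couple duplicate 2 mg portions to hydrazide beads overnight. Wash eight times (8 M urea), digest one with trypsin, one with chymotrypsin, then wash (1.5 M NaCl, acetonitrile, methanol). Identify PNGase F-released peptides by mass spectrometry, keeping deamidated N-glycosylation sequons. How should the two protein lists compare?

Let's start with what earns a protein its place on either list. We need a peptide that stays on the beads through digestion and washing, comes off with PNGase F, and carries a deamidated asparagine in an N-X-S/T sequon. It must also be a convenient size for the mass spectrometer, which is where the protease matters.

Could sticky proteins, or proteins with natural carbonyls, fill the lists instead? Some will bind, but urea removes most adsorbed material, and digestion followed by salt and solvent washes removes most of the rest. A protein attached through an oxidised side chain leaves a tethered peptide that PNGase F cannot release. A stray peptide could deamidate spontaneously, but it must also survive the washes and be modified at a sequon. Had we omitted periodate, we would expect only a handful of qualifying identifications, far too few to shape this comparison.

Both portions therefore sample the same captured glycoproteins through different cuts. Trypsin cleaves after lysine and arginine, giving peptides that ionise and fragment well. Chymotrypsin cuts mainly after aromatic residues and leucine, less predictably, which spreads the signal over more peptides. However, it can rescue sites whose tryptic peptides are too long or short.

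We should expect substantially overlapping but different lists, with trypsin probably giving the longer one and chymotrypsin adding a smaller set of its own. Abundant, multiply glycosylated endothelial proteins should appear in both, often through different sites, while proteins resting on one peptide will often appear in only one. We should combine the lists and read their differences as detection coverage.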